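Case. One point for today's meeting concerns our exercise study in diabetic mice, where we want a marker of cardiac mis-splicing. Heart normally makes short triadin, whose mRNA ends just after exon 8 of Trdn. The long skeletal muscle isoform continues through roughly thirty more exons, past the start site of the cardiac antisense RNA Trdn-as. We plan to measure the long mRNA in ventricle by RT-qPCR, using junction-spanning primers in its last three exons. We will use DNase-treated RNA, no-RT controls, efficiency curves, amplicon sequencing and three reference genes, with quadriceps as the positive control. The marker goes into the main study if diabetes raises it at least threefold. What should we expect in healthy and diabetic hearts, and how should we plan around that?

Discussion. My first expectation is almost no signal in healthy ventricle and more in diabetes, if transcription escapes the cardiac endpoint. But that treats any RNA carrying the last three exons as having come all the way from exon 1. Could the heart make those exons separately?

Genomic DNA is covered by DNase, junction primers and no-RT controls. Trdn-as itself is a poor candidate, since it runs back toward exon 8, away from the terminal exons, and would not share their splice junctions.

Its promoter bothers me more. There is an active cardiac promoter inside Trdn, upstream of my amplicon, and I know that mammalian promoters often fire in both directions. A divergent transcript would run in the sense direction through the final exons. Such RNAs are usually degraded quickly, but this one could pick up real splice sites and a polyadenylation signal, which favour survival. It would give the correct amplicon sequence and pass every planned control. Quadriceps would only show that the primers work.

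Is that likelier than full-length message? Healthy heart strongly favours the short isoform while keeping this internal promoter active, so even modest divergent output could dominate. I cannot establish that it does, but I put it at somewhat better than even. A threefold rise could then reflect promoter activation with normal splicing. Worse, if antisense transcription helps enforce the short isoform, weakening that promoter could lower my signal just as true long mRNA rises.

So I tentatively expect appreciable terminal-exon signal in healthy hearts, with diabetes able to move it either way. A junction joining the shared exons to the first skeletal-specific exon escapes this problem, because it lies upstream of the internal promoter and reports the splicing choice itself.

I will propose that junction as the marker and run it beside the terminal assay in the pilot, scaling both to quadriceps. A large terminal excess in heart would support a separate transcript. The threefold rule should apply to the upstream junction.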